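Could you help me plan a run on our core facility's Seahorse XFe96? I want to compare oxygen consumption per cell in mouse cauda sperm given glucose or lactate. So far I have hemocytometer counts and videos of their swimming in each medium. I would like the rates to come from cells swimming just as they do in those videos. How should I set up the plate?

Leave the sperm suspended in uncoated wells, and load them heavily. Like the smaller XFp, your instrument reads a temporary chamber of a few microliters at the well bottom. Roughly 99% of suspended cells lie outside it, so the million or so used for attached sperm would give little signal.

On the XFp, about 8 × 10⁶ sperm in 200 µl gives stable rates. That density sounds suffocating, but the oxygen used during each reading returns with mixing and waiting. The load is not established for your model, so confirm your chamber volume and titrate around 40 × 10⁶/ml.

Equilibrate for 12 minutes, then repeat two minutes of mixing, one of waiting and three of measuring. Average cycles three to six. Check that rates hold steady and raw oxygen rebounds every time, and mix longer or load fewer cells if recovery falls short.

Afterward, mix each well and count a sample. Divide its rate by (sperm per µl × chamber volume in µl). Using the whole well's count would make your answer roughly 100 times too small.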